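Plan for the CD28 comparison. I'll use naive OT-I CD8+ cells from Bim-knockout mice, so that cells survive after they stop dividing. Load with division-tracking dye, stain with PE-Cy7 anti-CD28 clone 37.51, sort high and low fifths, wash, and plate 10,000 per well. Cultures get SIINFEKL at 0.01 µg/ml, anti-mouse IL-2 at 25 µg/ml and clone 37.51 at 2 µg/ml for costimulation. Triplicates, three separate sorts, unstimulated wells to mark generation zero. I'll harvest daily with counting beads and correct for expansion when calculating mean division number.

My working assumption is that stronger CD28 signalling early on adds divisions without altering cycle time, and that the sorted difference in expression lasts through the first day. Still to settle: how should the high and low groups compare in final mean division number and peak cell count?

Let's follow a cell through the sort. It first meets 37.51 as a stain, and some stays bound after washing. Could that block costimulation? It would matter if we were covering CD28 with an inert blocker, but this is the same agonist clone we add in culture. During cold handling without antigen it should do little. Once the cell warms up and sees peptide, free antibody at roughly 13 nM can engage vacant and newly made receptors. The high cell should still have more CD28 engaged through the first day.

Next our cell starts making IL-2, which could amplify the difference or share it with neighbours. The blocking antibody largely removes that route, and the groups occupy separate wells. When the cell stops dividing, Bim deficiency keeps it around to be counted.

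On your assumptions, we should see the high group reach a higher final mean division number and a higher peak count, with similar early division rates and a slightly later plateau. The gap will probably be modest, roughly a fraction of a division to one division. With equal recruitment and survival, half an extra division gives about 1.4 times as many cells, and a full one doubles them.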